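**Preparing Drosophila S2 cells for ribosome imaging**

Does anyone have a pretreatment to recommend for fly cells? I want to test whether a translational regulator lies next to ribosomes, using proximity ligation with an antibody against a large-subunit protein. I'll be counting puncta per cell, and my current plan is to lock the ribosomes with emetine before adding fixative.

**Best answer:** Start without a drug, and include a background control. Emetine or heavy cycloheximide (200 µg/ml, one hour) lowers one RNA-binding protein's signal with phospho-rpS6 in HeLa cells, so locking ribosomes could hide an association. Cycloheximide at 100 µg/ml for 15 minutes preserves that signal. Whether this extends to flies or your marker is unknown. Don't interpret missing puncta as release before checking both antibody targets and a sucrose gradient. If you need stabilization, try the brief treatment beside untreated cells, and adopt it only if the counts agree.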